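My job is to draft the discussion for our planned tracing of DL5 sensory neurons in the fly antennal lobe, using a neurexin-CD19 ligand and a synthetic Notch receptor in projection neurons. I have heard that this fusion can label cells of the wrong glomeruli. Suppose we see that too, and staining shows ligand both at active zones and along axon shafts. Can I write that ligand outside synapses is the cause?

I can offer it as the most likely cause, and no more firmly than that. What I can state outright is that an overexpressed neurexin fusion reaches active zones, is also strong on axon shafts, and can label non-partners. Shaft staining fits the explanation, but it does not show where the receptor was activated. The fusion could instead simply expose more working ligand.

Laboratories do not all get the same result, so our claim needs our own counts. I will score labeled uniglomerular neurons inside and outside DL5 in 10–20 lobes, against driverless controls. Alongside, I will run synaptobrevin and syndecan fusions, which keep such labeling within donor glomeruli. Clean results from those would give us a usable tracer without settling why neurexin failed.

If the mismatches exceed background, I will base our partner list on a fusion that passes, and write: "The neurexin fusion labeled projection neurons outside DL5 despite reaching active zones, most plausibly through extrasynaptic ligand, although a greater amount of active ligand could also account for this."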